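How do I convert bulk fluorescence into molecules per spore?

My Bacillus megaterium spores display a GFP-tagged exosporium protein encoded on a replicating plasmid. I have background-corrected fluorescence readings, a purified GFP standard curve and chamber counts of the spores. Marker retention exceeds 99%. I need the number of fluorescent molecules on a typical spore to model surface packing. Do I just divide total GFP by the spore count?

Measure the labeled fraction first, and preferably base your model on a single-copy chromosomal fusion. Plasmids can leave many spores dark despite 99% retention, so your division would average coated and unlabeled spores together.

Pick a few hundred spores in brightfield and find the fraction p that fluoresce above an untagged control. Mean loading per labeled spore is total GFP / (spore count × p), provided the signal is spore-bound. Integration generally gives dimmer spores with over 90% labeled. Evidence is limited to one species, so measure p for each batch.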